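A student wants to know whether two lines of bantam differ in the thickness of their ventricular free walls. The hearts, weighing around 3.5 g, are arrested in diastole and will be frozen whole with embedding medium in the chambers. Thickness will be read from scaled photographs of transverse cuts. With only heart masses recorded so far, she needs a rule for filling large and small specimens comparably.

Set each ventricle's fill at half the stroke volume predicted for that heart. The reasoning follows from how the photographs are produced.

First, a wall is measurable only when its cavity is outlined, so some medium is needed. Comparable filling requires that amount to scale with the heart, and predicted stroke volume supplies the scale: S = 0.175 × M^1.05, with S in millilitres and heart mass M in grams.

Second, the wall must survive freezing. Copying life would suggest an end-diastolic volume of about 1.5S, yet even S can tear the thin right ventricle. The probable cause is medium expanding after the wall has become too stiff to stretch.

The fill should thus lie well below S while keeping the cavity open. Taking V = 0.5S gives about 0.33 mL at 3.5 g.

This argument does not prove that one half is best. She should freeze and cut spares, decrease the fraction if walls split, and hold it constant across both lines. The resulting thicknesses are comparative and may differ from living values.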